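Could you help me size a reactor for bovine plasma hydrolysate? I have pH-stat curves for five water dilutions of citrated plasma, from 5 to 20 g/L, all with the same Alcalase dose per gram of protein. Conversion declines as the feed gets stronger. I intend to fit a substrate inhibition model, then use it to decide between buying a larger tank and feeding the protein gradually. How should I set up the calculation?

Hold off on fitting, because dialysable solutes can mimic substrate inhibition and cost about a third of measured conversion even in your weakest feed.

Dialyse some feed cold (14 kDa cutoff) against changes of distilled water until bath conductivity remains near 1 µS/cm. Redetermine protein, base all doses on that figure, and repeat the series alongside untreated feed. If the decline disappears, drop the substrate inhibition term and price desalting against the larger tank. Should the plant keep using untreated plasma, size it from the untreated curves.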